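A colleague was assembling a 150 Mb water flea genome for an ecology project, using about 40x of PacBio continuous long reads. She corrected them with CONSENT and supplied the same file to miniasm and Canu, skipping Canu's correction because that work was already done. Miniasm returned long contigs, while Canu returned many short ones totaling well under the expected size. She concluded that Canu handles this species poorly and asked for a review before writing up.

The conclusion is premature, because Canu has not yet been run on raw reads. Reads from CONSENT can serve miniasm well and still make Canu collapse. For genomes on the order of 100 Mb, the penalty can be ten- to thirtyfold in NGA50, with roughly a third of the sequence absent. Her short, incomplete assembly fits that pattern.

She should rerun Canu from the raw files with every stage enabled, before changing any overlap settings. The incompatibility is only thinly documented on real reads, and this rerun will test it directly. A small or simulated substitute could hide the effect or flip the ranking.

Her miniasm result needs a control as well. Upfront correction can also split its contigs, so she should assemble the raw reads with miniasm and polish them.

The write-up should compare the three pipelines for contiguity, base accuracy and misassemblies, and set total length and sequence in contigs exceeding 50 kb beside the expected 150 Mb. Miniasm may still win, but she would then have sound grounds for choosing it.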